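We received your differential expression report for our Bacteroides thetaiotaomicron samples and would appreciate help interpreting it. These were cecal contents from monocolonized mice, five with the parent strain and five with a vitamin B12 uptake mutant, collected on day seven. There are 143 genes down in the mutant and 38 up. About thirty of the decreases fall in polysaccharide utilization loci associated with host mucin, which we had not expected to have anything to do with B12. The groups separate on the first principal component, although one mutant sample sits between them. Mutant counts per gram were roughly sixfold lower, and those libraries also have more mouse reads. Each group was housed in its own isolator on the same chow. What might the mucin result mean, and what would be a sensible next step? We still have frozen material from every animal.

The mucin result is most likely indirect. B12 supports methionine synthesis and propionate production in B. thetaiotaomicron, and a population sixfold smaller may have enough dietary glycan per cell to keep mucin loci repressed. An isolator effect is also possible, since housing and genotype are completely confounded.

The extra mouse reads fit the lower load. I'd first confirm the result with libraries downsampled to equal bacterial depth, then plot mucin expression against CFU within each group. Keep the intermediate sample, but check its reads for parent contamination.

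Use the frozen material for RT-qPCR of three or four affected susC genes and to measure succinate and propionate. A higher succinate to propionate ratio would support B12 limitation. Establishing cause will take a repeat with a complemented strain and independently housed cages.

If other host-induced genes are also low, the mutant might be too starved to induce genes generally, even with normal ribosomal transcripts. That's less likely in cells growing enough to resist washout, but you can check by inducing an unrelated reporter in both strains in mice, early and on day seven.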